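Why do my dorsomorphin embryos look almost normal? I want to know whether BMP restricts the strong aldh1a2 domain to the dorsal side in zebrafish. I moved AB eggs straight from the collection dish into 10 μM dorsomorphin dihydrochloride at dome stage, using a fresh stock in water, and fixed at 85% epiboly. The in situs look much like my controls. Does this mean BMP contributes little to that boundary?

You cannot conclude that yet, because your embryos were still in their chorions, which reportedly weakens this treatment greatly. Before raising the dose, repeat with chorions removed. At about 3 hours, give treated and control groups 0.5 mg/mL pronase until the first chorions collapse, wash three times in E3, and keep them submerged over agarose. Apply 10 μM at dome and expect moderate dorsalization, with strong aldh1a2 staining spreading ventrally. The evidence is one laboratory's unquantified observation, so include intact siblings, with and without drug, to check it.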